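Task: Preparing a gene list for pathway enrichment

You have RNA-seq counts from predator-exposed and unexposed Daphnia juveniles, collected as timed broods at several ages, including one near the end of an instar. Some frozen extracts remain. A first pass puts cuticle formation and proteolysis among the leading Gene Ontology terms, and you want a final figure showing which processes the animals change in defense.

Likely problem: Enrichment inherits any bias in the gene list. Broods of identical age can divide into molt sub-stages that influence expression more strongly than the cue. When exposed broods trail, genes rising before the molt seem repressed and falling genes seem induced. Further replication will not cure a consistent lag.

Remedy: Rebuild the list, giving most attention to steps 2 to 4.

1. Keep one brood per tube and library, with similar sibling numbers. Collect spares, and never pool broods.

2. Read chitin synthase 1 (kkv) and neverland1 (nvd1) in every sample. Both go from low in postmolt to high in premolt. If you cannot sequence every extract, choosing matched ones by reference-normalized RT-qPCR is plausible but untested.

3. Plot principal components from roughly 500 highly variable genes, shade the points by marker level, and assign sub-stages from your own clusters.

4. Count the broods of each treatment in each sub-stage. Make contrasts only where both are replicated, and report imbalances and omissions. If the markers reveal no split, omit nothing.

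5. Take the first principal component of variance-stabilized kkv and nvd1 counts as a phase score. With several stages, regress it on stage and use the residuals.

6. Stage by stage, compare `~ phase + treatment` with `~ phase` by likelihood-ratio test.

7. Verify that the treatments share a range of scores, since their effects are otherwise inseparable from phase. Examine fold changes before and after adjustment.

8. Repeat the enrichment. Inspect cuticle and protease genes closely but leave them in, because many respond to both molting and cue.

Limits: These sub-stages are documented in just one clone, and timing will shift with clone and temperature. Whether cue delays molting is unproven. Adjustment would remove effects of such a delay, so test phase as an outcome if that matters. Consider including a postmolt collection, where a split is less likely.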